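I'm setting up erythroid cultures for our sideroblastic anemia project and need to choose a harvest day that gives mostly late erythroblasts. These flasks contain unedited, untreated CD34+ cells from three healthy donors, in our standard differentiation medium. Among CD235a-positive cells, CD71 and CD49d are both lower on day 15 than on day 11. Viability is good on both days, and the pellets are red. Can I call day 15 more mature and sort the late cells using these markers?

Yes, you can. These markers become doubtful when heme synthesis is defective or cells are iron-loaded, because both may then fall without the cells being more mature. Your flasks hold untreated healthy cells in standard medium, which is the setting where the usual interpretation applies. Go ahead with ordinary flow staging.

1. **Keep acquisition consistent.** Use the same antibody clones, concentrations and cell numbers on each day. Check the instrument with beads so that drift does not look like a biological change.

2. **Gate the erythroblasts.** Exclude debris, doublets and dead cells, then select CD235a-positive events. Include a cell-permeant DNA dye to separate nucleated cells from reticulocytes, and use scatter to help exclude extruded nuclei.

3. **Set the stage gates once.** Use single-stain controls for compensation and fluorescence-minus-one controls to locate background. Draw early and late regions along the decline in CD49d and CD71, and apply them to both days.

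4. **Compare within each donor.** Divide the number of late-gate cells by the number of live, nucleated CD235a-positive cells. Show the paired values for days 11 and 15, since donors differ in timing.

5. **Choose the harvest by proportion and yield.** Multiply the total viable count by the fraction of all live cells that fall in the late gate. If day 15 gives mostly late erythroblasts in sufficient numbers, use it.

6. **Sort and check purity.** Collect the nucleated population with low CD49d and reduced CD71, then rerun a small aliquot to confirm that it falls within the gate and remains viable.

You can report, "Day 15 cultures were more mature than day 11 cultures, as shown by lower CD71 and CD49d." This comparison needs no metabolic rescue, iron workup or additional stage control.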